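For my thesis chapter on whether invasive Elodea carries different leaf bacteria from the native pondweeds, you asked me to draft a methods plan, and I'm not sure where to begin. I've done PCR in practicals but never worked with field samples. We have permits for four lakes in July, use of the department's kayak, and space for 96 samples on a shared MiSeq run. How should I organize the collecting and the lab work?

I'd collect Elodea and one pondweed species growing together, so that habitat doesn't masquerade as a host difference.

1. Sample both at five patches per lake, with two shoots each (80 samples). Add eight filtered water samples, four field blanks, two extraction blanks, a PCR blank and a mock community.
2. Take similarly aged leaves at matching depths, changing gloves between plants. Rinse with sterile water, transport on ice and freeze at −80°C that day. Clean and dry the kayak between lakes.
3. Extract about 100 mg using a bead-beating soil kit, randomizing batches.
4. Amplify 16S with 799F/1193R to limit chloroplast reads, or V4 with blocking clamps if the shared run requires it.
5. Use DADA2, then PERMANOVA with permutations within patches, combining duplicate shoots.

Rehearse everything through PCR on local plants in June.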